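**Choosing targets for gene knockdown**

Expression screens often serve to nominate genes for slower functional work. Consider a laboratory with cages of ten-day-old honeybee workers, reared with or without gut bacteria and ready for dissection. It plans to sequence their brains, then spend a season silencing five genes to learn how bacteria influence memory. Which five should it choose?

Most people would take the strongest treatment hits, but these may reflect maturation. Equally aged caged workers become nurse-like or forager-like, a distinction that can involve ten times more brain genes than microbiota. Chance imbalance can therefore fill the shortlist.

Before selecting brains, classify each bee by clustering its cuticular hydrocarbons alongside those of known nurses and foragers. Low weights and shrunken hypopharyngeal glands support forager-like assignments. Balance states, then rank treatment effects adjusted for state, batch, cage and colony. If bacteria alter state frequencies, sample randomly and report rankings with and without state.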